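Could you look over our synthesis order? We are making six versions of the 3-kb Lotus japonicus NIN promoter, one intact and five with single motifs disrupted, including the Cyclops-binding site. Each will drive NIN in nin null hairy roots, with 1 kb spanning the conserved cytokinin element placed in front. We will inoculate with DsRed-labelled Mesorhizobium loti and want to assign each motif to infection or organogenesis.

Change the enhancer in all six to about 5 kb, keeping roughly 2.4 kb of native DNA before the 472-bp core and 2.2 kb after it. The 1-kb piece rescues weakly enough that disrupting the Cyclops site eliminates nodules along with infection threads, so you would call it essential for organogenesis. With the longer piece, nodules still form.

Confirm that your intact control approaches wild type for each process, and count uninfected nodules too. Your other motifs may behave differently, so retest any that abolish both processes with still longer flanks.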